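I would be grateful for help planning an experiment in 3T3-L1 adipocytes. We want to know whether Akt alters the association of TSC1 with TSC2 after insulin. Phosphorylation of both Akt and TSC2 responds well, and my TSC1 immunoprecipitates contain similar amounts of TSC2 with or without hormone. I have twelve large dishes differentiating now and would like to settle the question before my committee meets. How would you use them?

Put most of those dishes into an Akt pulldown and measure how much TSC1 accompanies each unit of TSC2.

Your TSC1 antibody samples the entire pool, of which Akt may occupy under 1%. Even if half of the occupied complexes came apart, your band would weaken by about 0.5% at most, far below what a blot resolves.

1. Choose a pan-Akt antibody. A phosphospecific one would recover little from the unstimulated cells.
2. Run a pilot on two dishes. Try 1% Triton X-100 with 1% deoxycholate and phosphatase inhibitors, and confirm that TSC2 comes down. Estimate the bound fraction by dividing the fraction of input TSC2 recovered by the fraction of Akt recovered. Washing losses will make this too low.
3. Split the rest between basal and stimulated conditions, allowing milligrams of protein per pulldown. A starting point is 24 hours of starvation and 15 minutes of 1 μM insulin, if your cells tolerate it.
4. Precipitate with pan-Akt and control IgG. Blot for Akt, TSC2 and TSC1, exposing the faint eluates separately and checking that inputs are steady.
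5. Calculate TSC1/TSC2 and TSC2/Akt. A lower first ratio with a stable second indicates changed composition. A parallel fall in both subunits means that Akt binds less complex.
6. In later batches, repeat with an Akt inhibitor to test causation and a TSC1 pulldown alongside. TSC2 knockout should remove TSC1 from the Akt eluate if it binds indirectly. Do any activity assays on the Akt eluate too.

The precedent is mostly semiquantitative blotting from one laboratory, so rely on your own replicates. Tell your committee that a lower ratio could also mean Akt favors TSC1-free TSC2, and that it leaves this pool's contribution to signaling open.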